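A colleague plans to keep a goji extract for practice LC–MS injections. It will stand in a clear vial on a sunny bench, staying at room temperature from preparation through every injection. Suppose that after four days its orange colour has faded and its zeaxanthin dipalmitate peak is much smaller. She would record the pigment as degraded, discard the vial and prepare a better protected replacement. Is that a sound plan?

She should record degradation and replace the extract, just as she proposes. Light and oxygen bleach carotenoids, and days of sunshine through clear glass readily explain both the fading and the smaller peak.

A shrinking peak deserves a different reading when a goji extract has been waiting in a chilled autosampler. At 10 °C, zeaxanthin dipalmitate gives up about a tenth of its signal each hour, probably by coming out of solution, although it is steady through a batch at 20 °C. Her vial will never have been cold, so that explanation does not apply, and comparing tray temperatures would add nothing.

For the replacement, workable protection is an amber vial and extraction with butylated hydroxytoluene, an antioxidant that seems to improve stability. She can use 0.2% w/v in the starting ethanol:hexane and 0.1% in the hexane that follows. She should dissolve the dried extract in 2:1 ethanol:methyl tert-butyl ether by volume, run it at 20 °C and use it within about a day. Her plan can go ahead.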